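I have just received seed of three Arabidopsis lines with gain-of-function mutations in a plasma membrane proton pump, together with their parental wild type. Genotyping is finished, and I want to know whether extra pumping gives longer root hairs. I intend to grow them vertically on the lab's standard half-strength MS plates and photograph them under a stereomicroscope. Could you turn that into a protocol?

Use two media, because buffer strength can decide which genotype comes out ahead. Standard plates usually contain 0.5 g/L MES, which lets activated roots acidify their surroundings until their hairs stop early. Those plates alone could falsely suggest that pumping inhibits elongation.

1. Per litre, dissolve 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES (10 mM), counting any MES supplied with the salts. Adjust to pH 5.7 with KOH, bring to volume, add 8 g agar and autoclave.
2. Make a second batch with 0.5 g/L MES, preferably with matched potassium.
3. Sow all four genotypes on both. Also sow wild type on a series from pH 5.7 to 5.0 to see what acidity does alone.
4. Photograph everything on day three and measure several hundred hairs per group.
5. Fit length against genotype, buffer and their interaction, with seedlings or plates as replicates.

If the mutants fall short only on standard plates, medium acidification is the likely cause. Longer hairs at 10 mM would not prove wall loosening, because external pH also affects nutrient uptake.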